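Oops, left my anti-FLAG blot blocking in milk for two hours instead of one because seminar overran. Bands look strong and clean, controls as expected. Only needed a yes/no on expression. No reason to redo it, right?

Right, there's no reason to redo it. Two hours in milk is within the normal blocking range. Overblocking would at worst weaken the signal, and with strong, clean bands and controls behaving as expected, you have your yes on expression.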